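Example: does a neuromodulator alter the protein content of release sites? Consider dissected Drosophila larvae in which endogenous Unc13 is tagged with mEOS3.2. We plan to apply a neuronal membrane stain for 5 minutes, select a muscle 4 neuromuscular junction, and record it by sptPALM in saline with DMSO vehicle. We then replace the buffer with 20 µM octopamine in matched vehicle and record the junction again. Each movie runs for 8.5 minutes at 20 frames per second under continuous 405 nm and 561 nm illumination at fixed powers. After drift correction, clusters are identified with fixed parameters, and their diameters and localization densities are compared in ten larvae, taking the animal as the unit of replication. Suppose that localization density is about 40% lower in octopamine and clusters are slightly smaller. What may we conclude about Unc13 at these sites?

The key is what remains available to count when your second movie begins. Each mEOS3.2 molecule is irreversibly converted by 405 nm light, then imaged and bleached at 561 nm. Your vehicle movie therefore spends 10,200 frames using up a finite pool. With endogenous tagging, that pool is limited, and active-zone Unc13 is unlikely to be replenished substantially within minutes. Fixed laser powers don't equalise the recordings, because the same conversion rate applied to fewer remaining molecules yields fewer localizations.

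The depletion needed is modest. If each movie consumes 40% of the pool available at its start, the second gives 40% fewer localizations with no drug effect. That corresponds to a half-life of roughly 12 minutes under illumination, which is entirely plausible for sptPALM. Because octopamine always comes second, the bias would repeat in all ten larvae. Ageing of the preparation might add to it, but isn't needed to explain it.

The smaller clusters are not independent support. With fixed detection parameters, sparser sampling drops peripheral points below the density threshold and shrinks the apparent boundary. Real compaction could also reduce diameter, but these data can't distinguish the two.

You cannot conclude that octopamine removes Unc13 or reorganises these sites. The likeliest explanation is fluorophore depletion, and I would expect a second vehicle movie to show a similar fall. Plot localization rate against time in your existing movies to see whether the second continues the first's decay, and randomly thin the first to matching counts to see whether the diameter difference disappears. Then compare vehicle followed by vehicle against vehicle followed by octopamine, with identical timing and buffer exchange. Only a change beyond that control can be attributed to the drug. For protein content itself, compare previously unilluminated junctions from separately treated larvae, using first-movie counts or, more directly, unconverted green fluorescence or quantitative immunostaining.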